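When can two preparations be treated as the same reagent? Medium from blood cells treated with alpha-1-antitrypsin dampens an inflammatory signal with some commercial products and hardly at all with others, even at matched protein concentration. The difference is probably a thiol group that only some purification methods leave free.

Likewise, one lot of the respiration inhibitor antimycin A can stop heart-derived cells dividing while others barely slow them, though all raise the same stress marker. Nobody knows why. In both cases, materials agree on the routine check and differ in what matters.

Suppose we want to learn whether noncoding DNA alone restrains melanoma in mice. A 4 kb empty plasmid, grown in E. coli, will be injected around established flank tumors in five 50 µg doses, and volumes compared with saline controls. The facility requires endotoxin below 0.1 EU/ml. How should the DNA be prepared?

Here too, one specification stands in for a whole preparation. Whatever it overlooks still acts, and the named ingredient gets the credit. The endotoxin reading, like protein concentration or the stress marker, could reassure us while we overestimate what DNA does.

Empty plasmid from an endotoxin-free anion-exchange kit can indeed slow tumors while meeting this limit. Triton X-114 extraction largely removes the activity, so the limited evidence favors a co-purified immunostimulant. Changing lots, as with antimycin, might simply supply it again.

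After the kit, therefore, bring the DNA to 0.8 mg/ml in TE with 0.3 M sodium acetate, pH 5.2. Mix in 0.03 volumes of TE-equilibrated Triton X-114, ice for 15 minutes, warm at 37°C for ten, and spin at room temperature. Keep the upper phase, extract twice more, and precipitate. Investigate the DNA's CpG motifs only if this material still delays growth.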